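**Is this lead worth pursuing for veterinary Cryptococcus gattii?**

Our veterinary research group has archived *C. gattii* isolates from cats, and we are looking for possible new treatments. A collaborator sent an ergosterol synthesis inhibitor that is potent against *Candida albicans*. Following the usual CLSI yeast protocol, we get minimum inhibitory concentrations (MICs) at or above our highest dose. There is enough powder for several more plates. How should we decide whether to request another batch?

**Accepted answer:** Use the remaining powder to compare air with 5% CO2. The CLSI protocol uses air, at roughly 0.04% CO2, while yeast in tissue experience around 5%. In the related *C. neoformans*, that difference changes the membranes and can make lipid synthesis inhibitors look much weaker in air. The evidence is narrow, and the effect does not hold for every fungus, so you need to find out whether it applies to *C. gattii*.

1. Make duplicate plates of twofold dilutions, spanning 0.125–64 µg/mL if soluble, in RPMI 1640 with 165 mM MOPS at pH 7. Leave out serum and Tween 80, since both provide fatty acids. Include drug-free wells and a fluconazole series for comparison.
2. Seed both plates from a single suspension of each isolate, giving 1,000 cells/mL in 200 µL per well. Apply gas-permeable covers.
3. Put one plate in air and its twin in 5% CO2 for 72 hours. Set both incubators to 35°C. A borrowed cell culture incubator will probably be at 37°C, which would confound gas with temperature.
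4. Verify that the pH held and that untreated cells grew well. An isolate slowed by CO2 alone can look falsely susceptible.
5. Take the lowest visually clear concentration as the MIC, judging against untreated wells on that same plate.
6. Calculate air MIC ÷ CO2 MIC for each isolate. If the air plate never clears, use its top concentration and report the ratio as "greater than." Believe a difference of fourfold or more that recurs on another day.

Request more compound if the CO2 values come close to your *Candida* value. If activity is poor in both atmospheres, spend your effort elsewhere. Report both numbers with their conditions, and remember that a good MIC does not establish efficacy in cats. Diagnostic reports should still use standard conditions.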